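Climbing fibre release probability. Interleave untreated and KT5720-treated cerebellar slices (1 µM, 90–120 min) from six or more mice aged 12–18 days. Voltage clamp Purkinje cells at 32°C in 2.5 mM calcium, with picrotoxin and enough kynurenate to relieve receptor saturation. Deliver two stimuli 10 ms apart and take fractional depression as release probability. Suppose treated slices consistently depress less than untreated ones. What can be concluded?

The 10 ms interval matters because fractional depression, 1 − EPSC2/EPSC1, estimates release probability only if few emptied sites refill between stimuli. Climbing fibres recover over seconds, with a faster component of roughly 100 ms. Even if every site recovered at that faster rate, only about a tenth would refill in 10 ms, making a true probability of 0.70 read as roughly 0.63. The real error should be smaller, and it pushes both groups in the same direction. To produce a substantial difference, KT5720 would have to accelerate refilling severalfold, which there is no reason to expect from inhibiting PKA. Refilling therefore does not alter the interpretation.

Kynurenate keeps the responses approximately proportional to glutamate release, and interleaving spreads variation between preparations across both groups. Consistently weaker depression indicates that KT5720 lowers release probability at the climbing fibre synapse. This is a presynaptic effect, consistent with ongoing PKA activity maintaining the normally high probability of release. Report fractional depression for each group, with cells nested within animals.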